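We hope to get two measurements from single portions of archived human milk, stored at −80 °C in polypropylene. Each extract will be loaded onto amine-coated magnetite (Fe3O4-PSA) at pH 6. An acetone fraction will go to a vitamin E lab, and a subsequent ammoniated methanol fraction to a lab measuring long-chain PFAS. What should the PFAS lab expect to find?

Decay in storage needn't concern you, as these acids are very stable in frozen milk.

What matters is that you give away one portion and treat the rest as complete. If the target is concentrated in that portion, the remainder looks nearly empty. A crab's hormone store can seem spent merely because dissection missed its richest patch.

Your acetone is that patch, so expect low or negative results that understate infant exposure. Unlike weak anion-exchange cartridges, these particles yield long-chain PFAS to plain acetone in 30 seconds. The ammoniated methanol probably receives only what lingers.

Send the acetone to the PFAS lab in fluoropolymer-free vials. Vitamin E probably enters it too, so reserve separate milk or a measured share of the eluate for that assay. Before thawing the archive, check every fraction from spiked control milk, adding labelled standards after elution.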